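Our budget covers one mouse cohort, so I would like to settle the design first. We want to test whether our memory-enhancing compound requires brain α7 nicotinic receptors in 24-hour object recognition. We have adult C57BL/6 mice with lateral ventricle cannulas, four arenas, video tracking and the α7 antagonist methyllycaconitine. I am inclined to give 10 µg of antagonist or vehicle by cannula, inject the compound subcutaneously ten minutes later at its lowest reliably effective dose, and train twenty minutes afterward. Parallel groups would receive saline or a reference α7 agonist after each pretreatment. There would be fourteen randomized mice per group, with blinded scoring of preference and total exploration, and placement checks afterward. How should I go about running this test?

Methyllycaconitine blocks α7 receptors at nanomolar concentrations, but it reaches other nicotinic subtypes as the concentration rises. Ten micrograms is about 11 nanomoles of the citrate salt, which would give nearly 30 micromolar if spread through a 0.4 mL brain. Tissue binding and fluid turnover will lower the free concentration considerably, so I expect ample α7 blockade without being able to assume perfect selectivity. That limits the wording of a positive result, although guessing at a lower dose would risk incomplete blockade in your only cohort.

The antagonist could also alter memory or movement by itself, making a lost benefit look like specific reversal. The antagonist plus saline group addresses this, and total exploration will expose sedation or weakness. If baseline preference is near chance at 24 hours, further impairment would be hard to see, but that same low baseline provides the room needed to detect enhancement.

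Timing looks reasonable because the antagonist arrives before the compound and only thirty minutes before training. The reference agonist tests whether blockade holds under that schedule, so persistent benefit from your compound would be interpretable. Leakage into the body concerns me little, since the brain receives the dose first and peripheral exposure should be far lower.

Cannulation and infusion can cause stress and weaken recognition, but all six groups share them, and placement checks catch missed ventricles. Fourteen mice per group should reasonably detect reversal of a large benefit, though partial reversal may remain uncertain.

I would run the six groups as designed, and I am fairly confident they will be informative. Judge the result by the interaction between pretreatment and treatment, asking whether the compound's advantage over saline shrinks under blockade. If it disappears along with the reference agonist's benefit and exploration is preserved, report dependence on central methyllycaconitine-sensitive receptors, with α7 the most likely subtype.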